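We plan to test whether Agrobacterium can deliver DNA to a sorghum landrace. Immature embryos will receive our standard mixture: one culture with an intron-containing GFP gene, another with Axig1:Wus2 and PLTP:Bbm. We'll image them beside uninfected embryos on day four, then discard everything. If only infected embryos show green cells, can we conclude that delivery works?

Best answer: This resembles a setup in which a weakly made signal has to serve cells other than its producer, and may not reach them in useful amounts. With separate cultures, Axig1:Wus2 can leave you without trait-bearing shoots, probably because neighbouring cells get too little WUS. That is why regeneration by this route calls for a strong promoter such as PLTP.

The shortage may well occur in your embryos, but it costs you shoots, and your experiment ends on day four. Green cells must have received and expressed the reporter, whatever their prospects of regenerating. The intron excludes bacterial expression, and your controls cover autofluorescence. So yes, you could report successful delivery. Run it with your standard mixture.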